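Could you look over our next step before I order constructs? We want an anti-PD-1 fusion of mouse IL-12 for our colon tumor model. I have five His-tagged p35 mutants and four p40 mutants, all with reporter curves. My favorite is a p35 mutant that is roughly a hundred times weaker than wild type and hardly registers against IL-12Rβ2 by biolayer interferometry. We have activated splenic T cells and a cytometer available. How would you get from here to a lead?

Hold the order until you know which mutants have lost binding to whole cells. Your favorite has an intact p40, so it may still attach through IL-12Rβ1. If it is already anchored, anti-PD-1 will probably add little, however poor its IL-12Rβ2 affinity.

1. Stain cells expressing both receptor chains with all nine mutants and wild type, initially from 10 pM to 1 µM, and detect the His tag. Make sure wild type plateaus, subtract receptor-negative staining, and confirm with your splenic T cells.
2. Order fusions of those that stain very poorly but signal at the highest doses. Your p40 set is the best place to look.
3. Make an irrelevant-antibody partner for each. On PD-1-positive reporters, divide the partner's EC50 by the anti-PD-1 fusion's EC50. Favor large ratios that collapse when PD-1 is absent or blocked.
4. Mix PD-1-positive and knockout activated T cells equally, dye-labeling the former. Only they should gain phospho-STAT4 over control at 30 minutes.

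Few designs support this preference, so include your favorite in step 3 if you can spare the constructs.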